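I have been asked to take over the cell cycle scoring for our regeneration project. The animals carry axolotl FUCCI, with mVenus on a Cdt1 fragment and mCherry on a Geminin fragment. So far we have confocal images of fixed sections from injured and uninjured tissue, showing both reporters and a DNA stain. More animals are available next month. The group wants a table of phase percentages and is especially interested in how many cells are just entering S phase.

Above all, I need to give the next animals a long EdU exposure that ends at fixation. Color cannot identify S-phase entry here, because the Cdt1 probe reappears before division, making cells double-positive at G2/M as well as G1/S. Replication history distinguishes them. Cells approaching division copied their DNA hours ago and will be labeled if my exposure reaches back that far, whereas cells arriving at S will be blank. A quick pulse would leave both blank.

I will therefore exceed G2 plus M, roughly 9 hours in spinal cord, without giving labeled daughters time to reach another G1/S. I want EdU in mitoses and most mCherry-only nuclei, and hardly any in mVenus-only nuclei.

I will count condensed mitotic figures first. Among the other double-positive nuclei, EdU-negative means G1/S and EdU-positive means G2/M. The negative count divided by all scored nuclei answers the group's question. Our old images only support "G1/S or G2/M."

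Since other labs have had mixed results, I should also follow our own cells live from one division to the next.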